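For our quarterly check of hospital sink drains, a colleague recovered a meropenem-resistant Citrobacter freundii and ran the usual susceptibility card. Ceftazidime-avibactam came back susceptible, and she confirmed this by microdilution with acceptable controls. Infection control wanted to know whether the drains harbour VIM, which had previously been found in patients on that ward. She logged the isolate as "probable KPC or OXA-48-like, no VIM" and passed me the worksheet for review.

VIM and other metallo-β-lactamases depend on zinc, and susceptibility media may contain only about 0.02 mM. At that level, some strains with a working enzyme appear susceptible to ceftazidime-avibactam. Her two methods could thus agree for the same wrong reason, without upsetting the controls. The frequency varies among collections, and we do not know it for our drains.

I would amend the entry to "metallo-β-lactamase less likely, not excluded". The essential next step is PCR for VIM, NDM and IMP on this and every other carbapenem-resistant Enterobacterales or P. aeruginosa isolate from the sinks.

A positive result should go to infection control, but it would not prove that zinc explains the MIC. The gene might be defective. To find out, she should suspend the isolate in two broth tubes, one containing 5 mM EDTA, and incubate a 10 µg meropenem disk in each for four hours. The disks then go onto susceptible E. coli overnight. If meropenem is inactivated without EDTA, and EDTA enlarges the zone by 5 mm or more, the enzyme works. Otherwise, sequencing can reveal a truncation or a masking serine carbapenemase.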